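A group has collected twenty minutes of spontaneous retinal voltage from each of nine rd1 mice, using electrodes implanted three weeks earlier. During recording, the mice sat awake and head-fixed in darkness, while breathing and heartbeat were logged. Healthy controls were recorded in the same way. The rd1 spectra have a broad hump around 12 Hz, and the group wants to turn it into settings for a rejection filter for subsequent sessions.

The measured voltage is the sum of a retinal rhythm, aperiodic activity and artefacts. Its spectrum describes the retina in whatever state it occupied during recording. That matters under urethane, which slows and sharpens the rd1 rhythm and so yields a filter too low and narrow for other conditions. These mice were awake and weeks past surgery, so the ordinary fit measures exactly the state of interest.

Artefacts are largely episodic, so filter at 1-45 Hz, cut five-second epochs and reject contaminated ones. Each remaining spectrum is noisy, so average them for each eye. A smooth background with a hump can then be written as

log P(f) = B(f) + A exp[−(f − μ)²/(2σ²)].

The hump is highest at μ. It falls to half height when (f − μ)² = 2σ² ln 2, giving a full width of 2.355σ.

Because animals differ, centre the filter on the median μ and extend the median width to cover the range of centres. Confirm that controls lack the hump and that it follows neither breathing nor heartbeat, then use those settings.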